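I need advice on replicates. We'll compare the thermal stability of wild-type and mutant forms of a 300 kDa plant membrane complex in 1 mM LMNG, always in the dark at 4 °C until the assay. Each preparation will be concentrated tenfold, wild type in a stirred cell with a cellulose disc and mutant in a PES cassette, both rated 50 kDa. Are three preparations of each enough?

Light damage during handling is covered by working in the dark. What catches my eye is that two different filters are being treated as equivalent because they share a rating. Equally rated devices can keep very different amounts of a micelle-forming additive, and why is unknown.

If yours do, detergent level will track genotype, and could pass for an effect of the mutation however many replicates you run. For LMNG in this equipment, that is a suspicion, and I can't give its direction.

Micelle mass won't settle it: in spin concentrators, dilute DDM crosses 50 kDa PES freely but collects above 50 kDa cellulose. Put both proteins through one type of device, from the same starting LMNG concentration and by the same factor. Run buffer alone that way, and check that the detergent in retentate and filtrate adds up to the feed. Then assay each real concentrate and equalise the detergent. Three preparations each is a reasonable start after that.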